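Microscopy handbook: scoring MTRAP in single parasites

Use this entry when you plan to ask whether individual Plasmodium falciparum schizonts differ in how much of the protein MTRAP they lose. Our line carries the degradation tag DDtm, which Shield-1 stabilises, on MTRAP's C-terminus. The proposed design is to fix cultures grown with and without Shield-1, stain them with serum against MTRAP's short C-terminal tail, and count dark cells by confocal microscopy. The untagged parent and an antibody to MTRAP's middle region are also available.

Establish that the stain can see the fusion before counting dark cells. On denaturing blots of P. falciparum, the tail serum detects native MTRAP but misses MTRAP-DDtm that is present. Whether fixed cells behave alike is unsettled, but if they do, parasites that retain the protein would be scored as depleted.

1. Grow parental parasites alongside tagged parasites in 2 μM Shield-1, and harvest them at the same stage. These supply the native protein and the stabilised fusion.

2. Probe replicate blots of both lysates with the tail serum and the middle-region antibody. The serum should detect parental MTRAP. The middle-region antibody should show a band near the native apparent mass plus the tag mass in tagged cells only, which establishes that your line makes the fusion.

3. Inspect the tagged lane for a native-sized band. If there is one, check for untagged parasites or tag cleavage, because either could produce staining that you would wrongly credit to the fusion.

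4. Fix both cultures and stain them with the tail serum exactly as planned, including a control without primary antibody for background. This is the deciding step, because a blot cannot establish recognition in fixed cells. If the parent stains but stabilised cells containing the fusion stay dark, reject the serum for this assay.

5. If the serum fails, try the middle-region antibody first, since it binds away from the tag and detects the fusion on blots. Put it through the same staining controls.

6. With an antibody that passes, image stage-matched tagged cultures with and without Shield-1 at identical, unsaturated settings. Staying within the tagged line keeps differences in recognition out of the comparison.

7. Subtract background and compare the intensities of individual cells, because a degradation tag does not guarantee loss. Score dimming as depletion only with an antibody that clearly stains the stabilised fusion.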